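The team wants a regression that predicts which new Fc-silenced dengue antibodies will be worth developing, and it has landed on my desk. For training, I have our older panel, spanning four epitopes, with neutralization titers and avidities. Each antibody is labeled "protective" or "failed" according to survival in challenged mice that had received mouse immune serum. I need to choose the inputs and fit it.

These labels arise partly from competition between each treatment and the transferred antibodies. With human serum, some "failed" entries could become "protective," so my regression risks learning a mouse-specific answer. I will request survival labels using human immune sera, ideally from two or more donors, before rejecting anything. My main input will be K562 infection with the same serum plus candidate, divided by infection with serum alone. That should generalize across epitopes better than neutralization or avidity. Support is still modest, so I will check predictions donor by donor.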